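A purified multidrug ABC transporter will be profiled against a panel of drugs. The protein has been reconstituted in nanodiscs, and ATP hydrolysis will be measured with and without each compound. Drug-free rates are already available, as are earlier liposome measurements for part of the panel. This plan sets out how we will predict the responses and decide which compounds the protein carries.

Predictions will draw only on the same compound in the same membrane system, because reconstitution can reverse a substrate's effect. With ABCG2, topotecan stimulates in liposomes yet slows hydrolysis in MSP1D1 nanodiscs, where the smaller estrone-3-sulfate still stimulates. High basal activity thus leaves room for either response.

The change from baseline is approximately f × (v_loaded − v_empty), where f is the share of transporters cycling with drug. It turns negative whenever the environment makes empty cycling faster than loaded cycling. Labeling every decrease as pure inhibition would therefore misclassify substrates, probably those that slow closure.

Each preparation will be tested without drug, with the test compound, with a known stimulator and with a known inhibitor. Concentration series will establish effect sizes, and a second reconstitution will confirm their signs. We will then repeat the panel in proteoliposomes and tabulate both absolute and relative rates.

Final classification will require direct transport measurements, since competition with a labeled substrate is insufficient. Whether the reversal extends beyond ABCG2 is uncertain, and the paired systems will test this for our protein.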